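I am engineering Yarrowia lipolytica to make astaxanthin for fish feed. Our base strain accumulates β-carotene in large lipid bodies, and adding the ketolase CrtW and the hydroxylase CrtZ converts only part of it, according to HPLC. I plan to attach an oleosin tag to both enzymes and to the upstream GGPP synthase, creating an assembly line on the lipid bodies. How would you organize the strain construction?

Build strains with just one tagged enzyme apiece before making any combination. Even large lipid bodies have finite surface, and anchored proteins seem to crowd each other off it. Your assembly line could beat the base strain while making far less than a single fusion would.

Begin where the substrate is oiliest. CrtW and CrtZ both accept β-carotene, so give each its own strain. If you can obtain oriented hairpin anchors, try both inward and cytosolic orientations, since direction can change titer substantially. Next try the GGPP synthase alone, facing the cytosol where its charged substrates are. With only oleosin available, just test the three separately.

Image the cells to verify targeting. Check direction by blotting gentle lysates after proteinase K treatment, which should remove exposed cargo.

Then pair the individual winners, using the best single fusion as your benchmark. If titer and fusion abundance both fall, suspect competition. Reports are mixed, with some combinations costing nothing, so you need this comparison in Yarrowia itself.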